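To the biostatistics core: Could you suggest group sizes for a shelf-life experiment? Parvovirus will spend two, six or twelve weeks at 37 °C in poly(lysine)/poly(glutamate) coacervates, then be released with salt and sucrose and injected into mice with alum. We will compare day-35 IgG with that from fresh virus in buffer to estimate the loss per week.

Before we count mice, note that your reference differs from the samples in composition as well as age. When a preservative carries through and affects the readout, its fixed penalty looks like deterioration.

Your polypeptides reach the injection, where they may mask epitopes or compete for alum. Treating fresh virus as time zero would probably overstate the weekly loss, whatever the group size.

Even unheated, fully infectious virus from these coacervates should be expected to elicit less IgG than free virus, so budget for interference and assume no adjuvant benefit. Please run an unheated pilot at matched antigen and alum doses: virus in buffer, in release solution, in release solution with polypeptides, and recovered from coacervates, plus a polypeptide-only control. We will size the experiment from the pilot's variance in log titer and the smallest weekly loss you need to detect, using unheated, coacervate-derived virus as time zero.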